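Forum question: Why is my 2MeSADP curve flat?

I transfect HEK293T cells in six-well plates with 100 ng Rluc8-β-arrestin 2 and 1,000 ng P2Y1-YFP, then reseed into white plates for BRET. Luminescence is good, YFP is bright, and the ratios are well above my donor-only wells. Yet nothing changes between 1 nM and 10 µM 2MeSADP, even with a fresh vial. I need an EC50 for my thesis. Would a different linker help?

Best answer: Try much less receptor before you reclone. Acceptor excess is standard BRET advice, but P2Y1 activates spontaneously, and at high expression it can recruit the available arrestin without ligand. Your vehicle wells may already sit at the top of the curve.

1. Keep arrestin at 100 ng if that gives reliable light. Transfect 1, 3, 10, 30, 100, 300 and 1,000 ng receptor, making up the difference with empty vector, and keep your donor-only wells. These are screening amounts, not proven optima. The wide range matters most, since merely halving the receptor may leave you on the plateau.

2. Split each transfection among vehicle, 10 µM 2MeSADP and 1–10 µM MRS2500, an inverse agonist. Read after 15 minutes.

3. Divide YFP emission by luciferase emission. Vehicle minus donor-only gives net basal BRET, and ligand minus vehicle gives ΔBRET.

4. Compare the three conditions. A high baseline with little agonist effect and a clear MRS2500 drop means too much receptor. As you dilute, expect the drop to fade and the agonist rise to appear.

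5. Run your EC50 curve at the dose with the largest reproducible positive ΔBRET, even if receptor DNA is far below arrestin DNA. Save high expression for inverse agonist curves.

Along the way, confirm that donor counts stay steady and the baseline falls with receptor dose. Plotted against the acceptor-to-donor expression ratio, specific basal BRET saturates, whereas free YFP gives a weak, straight line.

Also repeat the baseline with 0.2 U/mL apyrase, because cells release nucleotides. Expect basal P2Y1 recruitment to persist, so the enzyme cannot replace dilution. Persistence does not completely exclude nucleotides released right beside the receptor.

The evidence for this behavior comes from tagged P2Y1 in one cell line, so titrate again if you do change the linker or the cells.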